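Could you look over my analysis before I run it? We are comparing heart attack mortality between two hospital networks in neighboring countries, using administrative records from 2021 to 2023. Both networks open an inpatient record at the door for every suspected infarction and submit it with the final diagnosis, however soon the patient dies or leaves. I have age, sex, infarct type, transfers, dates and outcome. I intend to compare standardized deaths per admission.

Administrative records arise from registration and billing, so local rules decide who becomes an inpatient. When one system books emergency department deaths as outpatient visits, those deaths vanish from its inpatient file and its mortality looks too low. Your networks both open the record on arrival and submit it regardless of outcome. Their early deaths are therefore captured alike, and your plan is sound.

1. Select cases with the same final diagnosis codes, and apply one transfer rule to both networks.
2. Divide in-hospital deaths within 30 days by all selected cases. Include stays that end on the arrival day, since they carry information about early treatment. There are no separate emergency deaths to add.
3. Standardize both rates to a common age and sex distribution, and give their ratio with a confidence interval.
4. Repeat for ST-elevation infarction, in case the networks treat different mixes of patients.

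Describe the result as a difference in hospital mortality. Attributing it to care would require more information on severity, coding, discharge timing and prehospital deaths.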